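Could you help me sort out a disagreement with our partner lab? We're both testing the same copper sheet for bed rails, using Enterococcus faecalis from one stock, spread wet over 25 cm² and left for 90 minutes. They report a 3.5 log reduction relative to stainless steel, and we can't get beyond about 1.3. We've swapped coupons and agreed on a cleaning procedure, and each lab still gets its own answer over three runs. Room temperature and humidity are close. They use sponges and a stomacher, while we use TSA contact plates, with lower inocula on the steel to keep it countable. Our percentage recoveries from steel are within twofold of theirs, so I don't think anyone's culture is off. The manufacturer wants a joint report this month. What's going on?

The recovery methods are the likeliest cause, and both figures may be sound. Contact plating can give 100 to 1,000 times more colonies than sponges from copper while nearly agreeing on steel, enough to cover your 2.2 logs. Copper-injured cells probably recover when pressed onto agar but die during sponging and stomaching.

The gap varies, so confirm it for your strain and sheet. In one lab, sample separate triplicate coupons of each metal by both methods, using equal inocula within each metal, adjusted to be countable. Subtract mean log sponge counts from mean log contact counts. A gap about 2 logs larger on copper than steel explains your disagreement. Sponge blanks make that a lower bound, so plate all the eluate.

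Also check:

- Your unequal inocula may understate the kill. Check today that each count is divided by its own inoculum, since an uncorrected hundredfold difference would explain nearly the whole gap. A heavier inoculum can also bring more protective broth.
- Copper in their sponge may keep killing. Have them sponge an uninoculated coupon wetted for 90 minutes, spike about 100 CFU per plated volume into the eluate, and hold it as usual. Recovery below about 70% of a copper-free control calls for a better neutralizer, such as Dey-Engley broth, revalidated and plated promptly on nonselective agar.
- Different volumes or airflow can change drying time. Match the volume, suspending medium and lid position.

Report both figures with their methods, without averaging. Theirs is closer to standard efficacy tests, while yours detects more recoverable cells, and which better reflects transfer to hands is unknown. For a shared figure, both labs could use immersion with beads in validated neutralizer, but that may lose injured cells too, so it can't prove your plates wrong.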